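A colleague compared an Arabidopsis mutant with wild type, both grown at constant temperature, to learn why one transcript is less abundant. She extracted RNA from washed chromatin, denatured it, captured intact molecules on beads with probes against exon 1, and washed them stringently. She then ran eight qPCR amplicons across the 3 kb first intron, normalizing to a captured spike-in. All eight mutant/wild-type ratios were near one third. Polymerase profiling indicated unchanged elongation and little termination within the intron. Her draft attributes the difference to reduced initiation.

Her reading is sound. A flat ratio becomes ambiguous when the assayed RNA includes excised introns. These may survive a chromatin wash, and if they are degraded slowly from the 5' end, their signal can offset the nascent decline and disguise faster splicing as lower initiation.

She selected denatured RNA by exon 1, however. An excised intron is no longer joined to that exon and is washed away. Spliced mRNA is captured but contains none of her amplicons. Her signal therefore comes from unspliced transcripts, and the standard analysis applies.

1. Confirm that the reactions without reverse transcriptase are clean, and convert the Cq values to quantities using each primer pair's efficiency.

2. Normalize to the spike-in and the amount of starting material. Divide mutant by wild type at each position, keeping biological replicates separate.

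3. Interpret the ratios with S(x) = F × [(L − x)/v + 1/ks]. Here x is position, L is intron length, F is productive initiation rate, v is elongation speed and ks is processing rate. Changing F scales all positions equally. Raising ks removes proportionally more signal near the 3' end, where little transcription time remains.

4. Fit log ratio against position for each replicate, and give the mean slope with its confidence interval. Faster splicing predicts a negative slope, and the interval shows how small a tilt she could have missed.

5. Take elongation from the polymerase data. Since it is unchanged, matching increases in elongation and splicing cannot explain the uniform drop.

6. With no evident slope, average the log ratios and convert back to obtain the fold change in initiation.

She can report that productive initiation falls to about one third, with no detectable processing change. She needs neither a total RNA series nor a lariat term to support that conclusion.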